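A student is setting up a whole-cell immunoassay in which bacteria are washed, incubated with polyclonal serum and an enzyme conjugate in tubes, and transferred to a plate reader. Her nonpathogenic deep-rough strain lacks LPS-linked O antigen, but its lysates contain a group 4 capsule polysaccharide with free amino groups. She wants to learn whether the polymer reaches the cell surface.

**What could a quick reading get wrong?** Low absorbance from live cells could suggest failed export when loose capsule has simply washed away.

**What should she do?** Before any washing, she should agitate gently pelleted cells overnight at room temperature in PBS with 0.5% formalin, at 2 × 10^7 cells/mL.

**Won't that ruin an amino-bearing antigen?** Polyclonal binding can persist, and the amino groups probably let formaldehyde tether the capsule. Evidence is limited, so she should compare live and fixed portions, each with polymer-negative controls.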